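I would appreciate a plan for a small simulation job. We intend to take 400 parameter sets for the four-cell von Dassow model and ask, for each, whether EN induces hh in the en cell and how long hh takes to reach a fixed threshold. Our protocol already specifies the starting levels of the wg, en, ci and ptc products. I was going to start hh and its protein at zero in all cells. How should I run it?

Keep hh and its protein at zero, as you intended.

Zeros cause trouble in this model when a screen asks which sets can form the pattern and leaves out ci and ptc, which embryos express before en. Most capable sets are then missed, and the remedy is to start that subnetwork at each set's steady state outside the en stripe. Your question is whether EN turns hh on, so the appearance of hh is the outcome being scored. Preloading it would build that outcome into the run. A set could begin above threshold even if its EN induced nothing, and the crossing time would no longer measure induction.

Proceed in the ordinary way.

1. Choose the hh threshold and the length of the run in advance, and use the same values for all 400 sets.
2. Initialize the wg, en, ci and ptc products as your protocol specifies.
3. Set hh and HH to zero in all four cells, along with the complex that HH forms with PTC.
4. Integrate each set, saving EN and hh in the en cell. Save often enough to resolve the rise, or have the solver detect the threshold crossing directly.
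5. Score a set as induced if hh reaches the threshold in that cell within the run, and record the time of the first crossing.
6. Record the other sets as not induced within the allotted time. Do not assign them the final time as though they had crossed then.
7. Report the fraction induced and the distribution of crossing times, together with the threshold, the run length and the starting values.

With this design, every bit of hh you score is made during the simulation, and all sets are timed from the same baseline. Go ahead with the zero start for hh.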